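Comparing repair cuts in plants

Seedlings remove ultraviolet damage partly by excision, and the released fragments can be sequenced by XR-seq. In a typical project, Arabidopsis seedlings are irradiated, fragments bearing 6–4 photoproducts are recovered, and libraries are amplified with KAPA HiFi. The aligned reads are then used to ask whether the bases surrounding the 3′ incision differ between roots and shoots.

Perfect alignment does not guarantee an authentic end. A fragment lacking its 3′ adapter can amplify through primer binding at an adapter-like internal stretch. Trimming removes that stretch, moving the apparent incision toward the photoproduct and producing a spurious flanking preference.

For each tissue and read length, count reads followed on their genomic strand by the adapter's first three bases. Calculate the expected fraction by multiplying those bases' frequencies in Arabidopsis. If short reads clearly exceed it, reject matching reads regardless of length, and matching background positions, before comparing tissues.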